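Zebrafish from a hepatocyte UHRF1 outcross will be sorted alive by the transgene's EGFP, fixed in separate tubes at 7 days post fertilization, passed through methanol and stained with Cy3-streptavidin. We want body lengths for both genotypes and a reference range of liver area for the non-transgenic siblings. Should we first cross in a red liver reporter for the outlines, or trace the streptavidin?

Methanol might dim EGFP, but genotypes are assigned before fixation, so that is harmless.

A subtler issue is that the outline relies on cell contents, which sick cells can lose, making an organ seem smaller. UHRF1 livers do lose streptavidin staining by day 7, probably through failing hepatocyte function, and will look blank here.

That can mislead only if their areas enter the result. Transgenics contribute just body length, and the liver range comes entirely from siblings, which still stain. A reporter cross would cost a generation without changing the answer.

1. Stain overnight at 4°C with 1:500 Cy3-streptavidin.
2. Measure all body lengths in brightfield.
3. Trace sibling left lobes in Cy3, excluding gut and yolk.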